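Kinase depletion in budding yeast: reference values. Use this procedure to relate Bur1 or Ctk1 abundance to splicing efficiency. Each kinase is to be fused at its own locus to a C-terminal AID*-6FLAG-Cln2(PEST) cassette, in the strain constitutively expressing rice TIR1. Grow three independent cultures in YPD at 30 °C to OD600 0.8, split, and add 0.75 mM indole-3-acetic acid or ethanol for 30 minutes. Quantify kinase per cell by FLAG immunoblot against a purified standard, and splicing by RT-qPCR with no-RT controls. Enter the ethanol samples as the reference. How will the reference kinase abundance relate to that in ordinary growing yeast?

Let's draw the fusion and ask what each piece does in the ethanol tube. We have the kinase under its own promoter, then AID*, six FLAG epitopes and the Cln2 PEST region. For this sample to represent ordinary yeast, those additions must leave kinase turnover roughly unchanged until auxin arrives.

First we might worry about leakiness, because constitutively expressed rice TIR1 can degrade some AID-tagged protein without added auxin. That loss varies with the target and with TIR1 expression, from slight to substantial, so it could lower our baseline.

The PEST region is the more predictable problem. It comes from a G1 cyclin that lasts only minutes, and it is a transferable degradation signal, recognised after phosphorylation by the cell's own SCF-Grr1 ligase. It needs neither auxin nor TIR1, so it has been acting throughout growth, long before we split the culture.

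How much would that matter? Steady-state abundance is synthesis divided by the combined rates of degradation and dilution. As a rough illustration, if the native kinase is stable and cells double every 90 minutes, imposing a 30-minute half-life leaves us a quarter of the normal amount. Even a 90-minute half-life halves it. Binding to Bur2 or Ctk2 and Ctk3 might offer some protection, but we cannot count on that for an exposed tail. Healthy growth would not exclude such a drop, and the purified standard would simply help us measure the reduced amount accurately.

So we should expect the reference abundance to be below that of ordinary yeast, plausibly severalfold, and baseline splicing may already be affected. We should label these values as tagged strain without auxin. For a native reference, we can measure FLAG-only alleles without TIR1, or untagged cells by targeted mass spectrometry, and compare splicing with the untagged parent. To start depletion nearer normal levels, we should remove the PEST region and make TIR1 inducible.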